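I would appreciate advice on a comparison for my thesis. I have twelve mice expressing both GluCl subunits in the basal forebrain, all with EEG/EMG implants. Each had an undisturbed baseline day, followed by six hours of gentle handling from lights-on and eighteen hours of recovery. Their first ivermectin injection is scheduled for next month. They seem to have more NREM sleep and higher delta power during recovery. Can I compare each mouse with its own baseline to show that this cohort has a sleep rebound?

Yes, the paired comparison suits your question. Within-mouse comparisons become misleading in GluCl work when one condition includes ivermectin, because 10 mg/kg intraperitoneally can keep mice awake and cut NREM and REM sleep regardless of the channel. Your recordings all precede the first injection, so the drug cannot have contributed. You can analyze them as an ordinary deprivation experiment.

1. Score both days as wake, NREM or REM using identical criteria, with the scorer unaware of condition where possible. Remove epochs with artifacts from the spectral analysis.
2. Check how much sleep occurred during handling, so that you can state how complete the deprivation was.
3. Match the eighteen recovery hours to the same clock hours at baseline. Keep the remaining light period separate from the dark period, since sleep varies strongly with time of day.
4. Calculate recovery minus baseline for each mouse's NREM and REM minutes in each period.
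5. Calculate NREM delta power in a fixed band, such as 0.5 to 4 Hz. Normalize both days to the same baseline reference for that mouse, and compare the first two recovery hours with the matching baseline hours.
6. Report mean paired differences with 95% confidence intervals. Use paired tests, adjusted for multiple comparisons, or a repeated-measures model, with the mouse as the unit.

If NREM time and early delta power rise, you can report a rebound in this cohort. That conclusion needs no additional group.

Dose becomes relevant when injections begin. The limited evidence favors 5 mg/kg, with 2.5 mg/kg apparently too low to change sleep, and you can check your chosen dose then in mice carrying only the β subunit. None of that holds up the present analysis.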